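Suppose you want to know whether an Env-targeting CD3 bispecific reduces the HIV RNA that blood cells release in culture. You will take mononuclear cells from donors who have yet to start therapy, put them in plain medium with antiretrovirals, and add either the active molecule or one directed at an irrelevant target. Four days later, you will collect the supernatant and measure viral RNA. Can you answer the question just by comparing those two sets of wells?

The RNA in these wells comes from infected cells that express virus without any inducing drug from us. It accumulates over a single culture period, and we sample it once.

Now, you would need a larger design if you gave an activating drug during treatment and then gave it again to see what was left. Do that with indolactam in cells from people on suppressive therapy, and in some donors the first dose alone lowers the response to the second. There you add vehicle and agonist-only wells to find out whether the baseline has fallen.

But look at what goes into our cultures. There is no agonist pretreatment to move the baseline, and the irrelevant bispecific already controls for adding a CD3-binding molecule.

So proceed in the ordinary way. Split each donor's cells evenly into replicate wells, use equal concentrations of the two molecules, and apply your normal assay quality checks. Calculate the active-to-control ratio within each donor, summarize across donors, and report that direct comparison as the bispecific's effect on RNA release.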